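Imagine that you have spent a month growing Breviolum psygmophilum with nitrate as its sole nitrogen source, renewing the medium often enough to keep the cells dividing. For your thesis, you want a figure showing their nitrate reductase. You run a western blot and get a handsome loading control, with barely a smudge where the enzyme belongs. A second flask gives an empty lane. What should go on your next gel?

Load cells that have just rediscovered nitrate. Steadily fed cells can assimilate it with hardly any detectable enzyme, so your blots may have worked perfectly. Give the cultures four nitrogen-free days, save a baseline, and restore 500 μM nitrate, leaving out ammonium. Keep them lit at around 150 μmol photons per square metre per second, collect three and six hours later, and extract straight away. It is this return from starvation that builds a strong band. Few strains have been examined, so check that this schedule gives a repeatable rise in yours.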